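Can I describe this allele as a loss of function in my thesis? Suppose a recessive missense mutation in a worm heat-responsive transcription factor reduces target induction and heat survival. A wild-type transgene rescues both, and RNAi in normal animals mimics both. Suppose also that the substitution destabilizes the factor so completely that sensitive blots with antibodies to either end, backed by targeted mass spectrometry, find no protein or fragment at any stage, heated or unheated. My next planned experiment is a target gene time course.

Yes, call it a loss of function and run your time course. The deciding fact is that the animals accumulate neither the factor nor any piece of it, including during heat treatment.

Recessiveness, rescue and an RNAi phenocopy can mislead when a missense allele still makes a protein. That protein may actively hold its targets down, as ATF-7 P58S does in C. elegans, leaving the animal worse off than a null. In that situation you would knock the gene down in the mutant and see whether removing the product reverses the defect.

Your mutant has no product left to remove. Its phenotype reflects the absence of the factor, and the rescue and RNAi results support that reading in the ordinary way. You do not need a reversion experiment or a suppressor screen to justify the description.

Put the protein evidence next to the genetics in your thesis. Sample mutant and wild-type animals with and without heat so that you can distinguish basal expression from induction, and report the allele as a protein null.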